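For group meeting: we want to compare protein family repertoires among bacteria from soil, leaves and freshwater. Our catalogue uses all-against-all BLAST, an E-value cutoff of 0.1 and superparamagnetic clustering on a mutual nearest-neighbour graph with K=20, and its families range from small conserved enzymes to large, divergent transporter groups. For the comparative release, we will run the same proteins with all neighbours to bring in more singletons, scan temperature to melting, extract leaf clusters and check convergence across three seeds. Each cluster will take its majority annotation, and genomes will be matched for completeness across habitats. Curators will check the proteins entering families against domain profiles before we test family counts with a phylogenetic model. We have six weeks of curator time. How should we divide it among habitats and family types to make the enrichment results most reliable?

Dividing the curators' time assumes that the new catalogue will be the old one plus some singletons, and we doubt that it will. Superparamagnetic clustering works on sparse graphs where each point has a broadly comparable number of neighbours, so melting temperature reflects how tightly a group belongs together. K=20 enforces that. With all neighbours, a transporter could have thousands of links while a small enzyme family still has a handful each, and stability would increasingly reflect family size.

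Large groups could then stay fused until they melt abruptly, never revealing their subfamilies. Weak links admitted at an E-value of 0.1 could also pull small families into larger neighbours or change where their leaves appear. We might gain singletons while losing useful families, although we can't predict the extent. If soil genomes carry more transporters, those errors could masquerade as habitat differences.

Three seeds would not reveal this, because all could converge on the same distorted partition. Majority annotation would hide absorbed minorities, and curators checking arrivals would miss proteins that dropped out. Completeness and shared ancestry concern us less, since matching and the phylogenetic model address them, but both take the family boundaries as given.

We will keep K=20 as the basis of the release and recruit singletons by matching them to profiles of those existing families, leaving ambiguous matches unassigned. Curators will spend one week setting acceptance thresholds on a sample drawn equally from the three habitats, three on transporters and other large divergent families, one on small conserved families, and the last on families whose counts change most through recruitment. Within each block, effort will be equal across habitats, so that uneven scrutiny does not itself create enrichment.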